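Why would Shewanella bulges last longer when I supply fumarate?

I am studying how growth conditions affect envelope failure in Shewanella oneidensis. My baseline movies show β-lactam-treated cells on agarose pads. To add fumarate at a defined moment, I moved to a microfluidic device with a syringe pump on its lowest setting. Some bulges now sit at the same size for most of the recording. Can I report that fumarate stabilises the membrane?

You cannot tell yet, because you introduced the pump along with the fumarate. Bulges normally burst as they enlarge, since tension equals pR/2 for turgor pressure p and radius R. Very mild flow can separate them from the cell, leaving them stable at a fixed size. Your stalled bulges make that worth investigating, although stalling alone does not prove separation.

The essential experiment is a mock switch to fumarate-free medium in that device, at the same pump setting and antibiotic concentration. This replaces your pad baseline.

In both sets of movies, mark the moment any bulge shows a gap or moves on its own. Count that as detachment, an outcome that competes with rupture, and track the cell separately afterwards. Publish the detached fractions alongside lifetimes calculated with and without those bulges. Quietly dropping them creates another bias, as longer survival gives more time to detach.

Support for this explanation is thin and comes from E. coli, so test it by plotting radius over time. Growth should stop after separation. If attached bulges in the mock run also outlast your pad baseline, try stopping the flow and examine other device differences.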